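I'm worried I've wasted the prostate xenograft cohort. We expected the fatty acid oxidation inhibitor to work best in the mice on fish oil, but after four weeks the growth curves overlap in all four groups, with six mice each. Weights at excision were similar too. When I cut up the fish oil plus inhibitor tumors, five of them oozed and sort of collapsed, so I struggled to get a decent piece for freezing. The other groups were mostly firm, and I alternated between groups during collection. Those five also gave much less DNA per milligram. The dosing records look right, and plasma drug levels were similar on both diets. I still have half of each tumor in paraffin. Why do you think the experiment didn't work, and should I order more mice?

It may well have worked, so don't order mice yet. My best bet is that the combination tumors lost cancer cells while fluid, necrosis and possibly stroma kept up their bulk. Calipers and weights count all of that as tumor, whereas collapse and low DNA per milligram suggest fewer intact cells. Five of six in the predicted group, with alternating collection, is hard to blame on handling.

Cut H&Es from all 24 blocks, ideally at three levels, and stain adjacent sections for pan-keratin to separate cancer from stroma (use a human-specific marker if your line lacks keratin). Have someone blinded, preferably a pathologist, score whole sections, counting only keratin-positive cells with intact nuclei outside necrosis. Keep torn sections, which may be your best responders.

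Divide viable cancer area by total tissue area, excluding tears and empty cavities. Multiply this fraction by excision weight to estimate viable mass, then test the diet by inhibitor interaction in a two-way ANOVA on log values. Your weights include the lost fluid, which will make the collapsed tumors look more viable than they were, so report fraction and weight separately too.

The same slides will reveal the alternatives: cystic or mucinous change, hemorrhage or edema, and lipid accumulation, which is plausible when you supply fat and block its oxidation. If cells look vacuolated, use Oil Red O on frozen tissue, since paraffin processing removes lipid.

If it is necrosis, stain the viable rim for Ki-67 and cleaved caspase-3. Add 4-HNE, since fish oil could promote lipid peroxidation, though that alone won't prove ferroptosis.

Write down your collection observations now, by mouse. Because this endpoint was chosen afterward, a positive result deserves a confirmatory cohort, with viable mass (using drained weights) as the primary outcome and an earlier harvest added.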